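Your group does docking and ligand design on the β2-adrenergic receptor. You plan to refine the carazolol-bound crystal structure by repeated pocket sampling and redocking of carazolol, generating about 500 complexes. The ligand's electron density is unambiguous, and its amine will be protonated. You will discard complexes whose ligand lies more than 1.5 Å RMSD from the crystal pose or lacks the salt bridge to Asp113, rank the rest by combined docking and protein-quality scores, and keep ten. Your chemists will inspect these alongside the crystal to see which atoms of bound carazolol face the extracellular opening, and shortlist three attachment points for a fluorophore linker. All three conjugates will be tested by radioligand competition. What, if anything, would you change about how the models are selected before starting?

Start with what the models are for. Your chemists need to see which atoms of bound carazolol point towards the extracellular opening, and unambiguous density already tells you how that ligand sits. Keeping complexes that preserve its pose and the Asp113 salt bridge therefore looks sensible.

If all three conjugates bound badly, could the selection be to blame? The first suspicion is circularity, because you shape the pocket around carazolol and then reward it for fitting carazolol. That would matter if you were claiming to validate docking or screening unrelated compounds. Here you are describing the same ligand in its known pose, so agreement with the crystal is a reasonable requirement.

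Could the filters admit something misleading? A cutoff of 1.5 Å allows individual atoms to shift, and the scores may favour a snug pocket that understates an exit. But the chemists will have the crystal alongside, so a misplaced group should be evident. The salt bridge requirement is appropriate for a protonated amine at this receptor. The ten models may also look much alike, which does little harm when the question concerns one well-defined pose.

The likelier cause of failure lies in the conjugates themselves. A linker might alter the amine's basicity, or a bulky fluorophore might clash with the extracellular loops. Reranking complexes that contain neither linker nor dye would not reliably predict those effects. Radioligand competition measures their consequences for affinity directly, and you already plan it for all three compounds. Adding decoy screens or selecting for pocket diversity would cost time with little prospect of improving the shortlist.

I would change nothing about the selection and proceed as planned, letting the crystal take precedence wherever a model disagrees about which way an atom faces. I am confident that this is adequate for choosing three attachment points, though less sure that any particular conjugate will retain high affinity. Your binding measurements will decide that.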